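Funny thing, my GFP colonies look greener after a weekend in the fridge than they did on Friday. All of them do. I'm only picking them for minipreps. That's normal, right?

Yes, that's completely normal. GFP needs time and oxygen to form its chromophore, so protein made by Friday kept maturing over the weekend. It's also very stable, and the cells had nearly stopped dividing, so the signal built up without being diluted.

A weekend in the fridge won't hurt your minipreps. Pick well-isolated colonies into 3 to 5 mL of LB with the antibiotic and grow them overnight as usual. Sealed and kept at 4 °C, the plate should be good for another two or three weeks.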